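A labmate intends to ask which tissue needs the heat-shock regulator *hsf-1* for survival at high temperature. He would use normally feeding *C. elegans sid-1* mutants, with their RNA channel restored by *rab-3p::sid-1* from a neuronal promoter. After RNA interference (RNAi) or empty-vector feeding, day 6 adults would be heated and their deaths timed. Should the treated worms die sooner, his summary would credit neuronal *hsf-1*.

The survival assay is sound, but the tissue assignment needs evidence. In long-lived *eat-2; sid-1* worms, the same transgene makes the gut respond to RNAi. Whether that carries over to his background needs testing, because if it does, intestinal loss of *hsf-1* could be mistaken for neuronal loss.

He should hatch his strain, its transgene-free parent and an RNAi-competent strain onto empty vector or RNAi against intestinal *elt-2*, and compare growth. The competent worms must respond, or the RNAi needs repair. The parent must not, or the background needs replacing. With those controls satisfied, stunting of his strain rules out a neuron-only interpretation.

If it grows normally, he should try a fluorescent gut reporter on day 6, comparing its silencing with the parent's and correcting for autofluorescence at that age. Stronger silencing exposes a leak, and equal silencing reassures only if enough fluorescence remains to fall further.

I would approve the heat assay, with the summary reading "neurons, intestine or both" until he has excluded the gut.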